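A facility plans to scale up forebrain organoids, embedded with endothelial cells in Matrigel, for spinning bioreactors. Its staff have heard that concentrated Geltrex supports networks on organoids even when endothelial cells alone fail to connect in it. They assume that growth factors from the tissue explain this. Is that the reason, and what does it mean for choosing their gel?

The spinning matters most, because droplets must survive it. In Geltrex, 60% generally gives more branching but breaks easily during collection and shaking. At 80%, endothelial cells alone barely connect, yet cerebral organoids embedded with them form surface networks, making 80% the starting choice. Tissue signals are only a candidate cause; gel breakdown might deliver cells to the surface, or the organoid's own endothelium might contribute. Matrigel in a spinner needs its own comparison, so pilot both concentrations there with organoids. Scale up the softer only if it stays intact and gives better networks.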